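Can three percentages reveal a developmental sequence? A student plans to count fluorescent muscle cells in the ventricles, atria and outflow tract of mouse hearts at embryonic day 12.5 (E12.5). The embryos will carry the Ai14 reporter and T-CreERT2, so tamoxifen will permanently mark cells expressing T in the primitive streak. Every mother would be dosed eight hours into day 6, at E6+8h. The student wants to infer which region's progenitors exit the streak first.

Tamoxifen remains active for at least a day, so each percentage sums labelling over a long interval. The design follows from that.

A cell can be marked only while its period of Cre expression overlaps the period of active drug. An early dose overlaps both early and late cohorts, so the size of the labelled fraction need not follow exit order. Indeed, in T-CreERT2; Ai14 mice, E6+8h dosing reaches roughly a third of the early-exiting ventricular lineage and most of the later atrial and outflow muscle.

Now delay the dose. Drug cannot act before it is given, so the overlap vanishes first for the cohort that exits and shuts off the driver first. The informative quantity for each region is therefore F(t), labelled muscle cells divided by all muscle cells, as dosing time t advances.

To obtain it, define E0 by a two-hour mating and gavage different mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h. Use 0.08 mg per unit body weight, the unit presumably being grams, and include a vehicle litter. Plot F(t) from E12.5 hearts, and order the regions by when their curves fall towards zero.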